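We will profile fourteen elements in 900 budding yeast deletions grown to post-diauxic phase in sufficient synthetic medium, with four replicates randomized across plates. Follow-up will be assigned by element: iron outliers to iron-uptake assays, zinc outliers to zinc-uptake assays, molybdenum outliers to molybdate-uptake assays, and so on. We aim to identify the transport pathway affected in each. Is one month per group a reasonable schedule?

Plate effects would ordinarily worry me, but randomized replication deals with them. Your timetable, however, assumes that whatever changes most identifies what broke. In a regulated system, the essential quantity may be preserved while a bystander registers the disturbance.

Here the known bystander is molybdenum, which can rise, for reasons not understood, as the only significant change in iron-uptake mutants. Although that profile is not widely replicated, your conditions match it. You could spend a month studying molybdate transport in iron-deficient strains, and omit them from the iron work.

Merge the high-Mo, low-Fe and low-Cu groups and schedule them first, after verifying the Mo response with FET3, FTR1 and CTR1 deletions. Allow time for growth under iron chelation, iron-regulon induction and rescue by iron or copper. Include glycerol growth with and without supplements, because mitochondrial dysfunction is the leading rival explanation. Book molybdate assays only for strains that these tests leave unexplained.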